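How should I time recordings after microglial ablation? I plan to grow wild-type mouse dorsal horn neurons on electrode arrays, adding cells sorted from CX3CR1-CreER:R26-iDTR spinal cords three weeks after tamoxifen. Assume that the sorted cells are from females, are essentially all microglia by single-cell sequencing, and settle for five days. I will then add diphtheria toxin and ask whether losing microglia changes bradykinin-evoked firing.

Best answer. You are removing cells on the strength of one gene's expression, which misleads when a second population expresses it too. The effects of losing both get attributed to one.

That is a real concern in living mice of this line. Dorsal root ganglion macrophages are killed even after the three-week wait, so pain tests belong on day 3 after the last dose, once their numbers recover, with tissue staining to confirm it.

However, the problem requires a second susceptible population, and your dish has none. The wild-type cells lack the introduced receptor, and the cells carrying it have been independently identified as microglia. You have no recovery to wait for. Record at peak depletion, alongside your ordinary toxin-treated control cultures.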